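Reading a gas detector's map in a hurry, I would take every hotspot in a resin section for a radioactive particle. Yet dust and air pockets make spots too, probably by accumulating and releasing charge. Their counts tend to fade or rise over the run, while long-lived sources hold steady.

My other reading was on biofilms. In cultures attacked by phage, bacteria unable to make matrix can still gather into masses that imaging software scores as biofilm. The very mutant that should read near zero can look competent.

The physics differs, but both counts swell because looking right is the only condition for being included.

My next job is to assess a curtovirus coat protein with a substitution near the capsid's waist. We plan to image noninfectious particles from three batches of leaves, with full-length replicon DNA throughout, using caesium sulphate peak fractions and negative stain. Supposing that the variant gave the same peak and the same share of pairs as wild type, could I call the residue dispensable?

My pairs would be admitted on looks, like those spots and masses. The false entry here is the double, two isometric shells next to each other. With full-length DNA, a coat protein unable to make the geminate interface can still produce many doubles and an ordinary gradient peak. As with the matrix mutant, I could miss a complete defect. The mutant evidence is narrow, so I can only suspect this of my variant.

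I have no time trace or matrix stain to consult, and half-length DNA may yield nothing with a curtovirus protein. I need to see the junctions. I'll set criteria on wild type, have the files coded, and count a pair as geminate only if a straight line runs across its whole width. Doubles, singles and unclear particles will get their own columns. I'll call the residue dispensable for assembly only if true geminates are as frequent as in identically handled wild type.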